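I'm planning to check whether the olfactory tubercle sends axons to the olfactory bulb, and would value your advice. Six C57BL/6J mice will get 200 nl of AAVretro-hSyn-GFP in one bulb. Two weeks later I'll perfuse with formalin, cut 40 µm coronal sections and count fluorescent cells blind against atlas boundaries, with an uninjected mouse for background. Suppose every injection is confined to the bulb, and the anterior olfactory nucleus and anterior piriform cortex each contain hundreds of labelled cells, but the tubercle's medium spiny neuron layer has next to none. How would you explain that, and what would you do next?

A green cell body in your experiment means that a neuron took up virus in the bulb, transported it back and expressed GFP. The hundreds of cells in the anterior olfactory nucleus and piriform cortex show that injection, transport, survival time and detection all worked. If the tubercle sent no axons to the bulb, you would see just this pattern, perhaps with a few stray cells near the piriform border or the neighbouring diagonal band, both of which project to the bulb. Any green fibres over the tubercle could come from labelled bulb or cortical neurons, so count only somata.

The main alternative is that the virus misses tubercle neurons. AAVretro does label some pathways poorly, and cortical labelling cannot prove that it enters medium spiny neuron terminals. However, hSyn works well in striatal neurons, so the promoter is an unlikely obstacle, and hiding a substantial projection would need almost complete failure of uptake or transport in all six mice. It would also require a surprising pathway, since the tubercle is ventral striatum, whose spiny neurons project chiefly to the ventral pallidum and midbrain. Tropism could conceal a sparse input, but it is a much less likely explanation for your overall pattern. Likewise, 200 nl will not reach the whole bulb, but only a very localised projection would escape all six injections.

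I would conclude that the tubercle's medium spiny neurons send little or no direct projection to the bulb, unlike the neighbouring olfactory cortex. Next, I would check the few labelled cells against the boundaries, using DARPP-32 staining to establish their identity. To make the negative independent of the capsid, inject cholera toxin B subunit, the standard nontoxic tracer, into the bulb of a few more mice. I expect it to label the same cortical areas and leave the spiny neuron layer essentially empty.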